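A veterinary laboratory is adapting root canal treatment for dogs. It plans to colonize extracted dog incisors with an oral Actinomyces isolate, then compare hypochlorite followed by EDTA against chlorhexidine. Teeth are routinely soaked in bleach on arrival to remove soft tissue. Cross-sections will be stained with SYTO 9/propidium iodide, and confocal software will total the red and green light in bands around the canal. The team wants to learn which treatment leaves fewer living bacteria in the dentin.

Begin with where the light originates. At depth x, suppose cells emit C(x), of which a fraction s is green. Hypochlorite breaks down collagen, EDTA increases the erosion, and the porous tissue probably traps dye, adding red light M(x). Then

apparent survival = s × C(x)/[C(x) + M(x)].

Whenever M is positive, survival is understated. With no cells at all, stained dentin reads as completely killed. Because M declines away from the canal, it also draws a convincing disinfection front. Band totals could thus favor hypochlorite even if both treatments killed equally.

Since rinsing and thiosulfate cannot reverse the damage, first prevent it. Replace the bleach soak with scraping, instrument under saline, apply sonically activated 17% EDTA and finish with ultrapure water. Pilot the briefest exposure that opens tubules.

Treatment can reintroduce M, and setting C to zero reveals it. Give uninfected incisors each entire treatment, and match imaging settings, depths and root levels. Keep untreated infected and uninfected teeth too. This check matters because the evidence is mainly descriptive, comes from one group and supplies no correction factor for any species.

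Next separate C from M by location. Under high magnification, retain bacteria inside tubules and discard rings and diffuse color. Uninfected teeth should then show virtually no killing. If separation fails, describe the images as confounded and compare cultures.

Sclerosis makes penetration uneven, so measure area. At coronal, middle and apical levels, trace the dead-bacteria zone and deduct the lumen. Trace green colonization in infected controls similarly.

Reaching a region does not sterilize it. Split each section into 16 equal sectors and calculate the proportion of evaluable sectors retaining green bacteria within the reached zone.

Sections share teeth, so use a random tooth intercept alongside treatment, level and sclerosis grade. Log-transform skewed areas, fit sector counts beta-binomially and compare matching levels. Present both outcomes together as exploratory, particularly in dog teeth.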